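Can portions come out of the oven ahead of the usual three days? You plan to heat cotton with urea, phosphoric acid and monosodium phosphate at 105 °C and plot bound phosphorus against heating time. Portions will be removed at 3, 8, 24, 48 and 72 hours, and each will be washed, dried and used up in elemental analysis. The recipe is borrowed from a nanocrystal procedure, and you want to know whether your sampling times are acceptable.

Every portion here ends in washing and analysis, and none enters HCl gas. Early removal causes trouble when cotton from a shortened urea/phosphate cure meets that gas unwashed, because it then blackens almost instantly and permanently, even at room temperature. That is the reason to allow 72 hours at 105 °C on the nanocrystal route. Your curve needs partial cures, and holding everything for three days would erase the time course. Pull each portion at its planned hour, wash out the unbound reagents, and measure its phosphorus.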